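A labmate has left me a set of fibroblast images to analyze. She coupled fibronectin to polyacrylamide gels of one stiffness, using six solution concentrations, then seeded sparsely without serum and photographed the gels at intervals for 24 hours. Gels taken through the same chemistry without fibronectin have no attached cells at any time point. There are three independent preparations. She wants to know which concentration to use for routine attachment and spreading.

A titration like this can mislead when the underlying surface supports cells by itself. On glass, that can happen within a day even without serum, seemingly because cells supply their own adhesive proteins. Measuring density dependence then calls for a polyethylene glycol background with oriented ligand on anchors of known spacing. The problem is not universal, and the way to check is to follow a ligand-free surface for the entire culture period.

She has already done that. Her gels without fibronectin stayed empty throughout, as I would expect from a material that adsorbs very little protein. There is no background attachment to obscure the response, so I can analyze the series as it stands.

I will count attached cells and outline their areas at the same time point for every gel. After averaging within each preparation, I will graph the two outcomes separately against concentration and show the variation among preparations. I will recommend the lowest concentration that reliably gives good attachment and spreading, stated as the amount in her coupling solution, which is what her protocol needs.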